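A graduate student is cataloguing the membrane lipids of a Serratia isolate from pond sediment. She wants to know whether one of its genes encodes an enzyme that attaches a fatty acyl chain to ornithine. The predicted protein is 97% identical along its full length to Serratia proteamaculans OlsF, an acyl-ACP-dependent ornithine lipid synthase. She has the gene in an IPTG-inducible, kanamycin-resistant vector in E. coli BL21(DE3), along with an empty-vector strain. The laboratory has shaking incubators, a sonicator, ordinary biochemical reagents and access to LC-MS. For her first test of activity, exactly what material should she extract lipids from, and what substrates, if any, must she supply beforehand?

At 97% identity over the full length, the protein very probably performs the same chemistry as OlsF. That enzyme is bifunctional: it first attaches a 3-hydroxy fatty acyl chain to ornithine, then esterifies the hydroxyl group with a second chain. The expected product is therefore mainly diacyl ornithine lipid, with perhaps some lyso intermediate, and no partner acyltransferase is required.

A false negative could arise from missing substrate. Growing E. coli, however, makes 3-hydroxyacyl-ACP and ordinary acyl-ACP during fatty acid synthesis, and makes ornithine on the way to arginine. Rich medium represses the latter pathway somewhat, but sensitive LC-MS detection needs little product. Sonicating the cells would dilute these pools and interrupt acyl-ACP regeneration, while added free fatty acid or acyl-CoA would not reliably replace the natural donor. Intact cells are thus the better reaction vessel.

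Regulation is another conceivable cause of a blank result, since ornithine lipid synthesis often depends on phosphate limitation. Here the vector's inducible promoter bypasses native transcriptional control, so starvation is unnecessary. The host is also a close relative of Serratia, which makes incompatibility with its acyl carrier protein unlikely. Any product should remain in the membranes and be recovered with the pellet.

A false positive would require the host to make the same lipid, or an unrelated ion to be mistaken for it. E. coli does not normally make ornithine lipids, and the empty-vector strain reveals background ions. Accurate mass and the characteristic ornithine fragment at m/z 115 in positive mode identify the product.

She should extract whole-cell pellets of the IPTG-induced expression strain and the identically treated empty-vector strain, grown in LB with kanamycin and harvested after about four hours of induction at 30°C. No substrates need to be supplied. A Bligh–Dyer extraction followed by LC-MS is very likely to show ornithine lipids only in the strain carrying the gene.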